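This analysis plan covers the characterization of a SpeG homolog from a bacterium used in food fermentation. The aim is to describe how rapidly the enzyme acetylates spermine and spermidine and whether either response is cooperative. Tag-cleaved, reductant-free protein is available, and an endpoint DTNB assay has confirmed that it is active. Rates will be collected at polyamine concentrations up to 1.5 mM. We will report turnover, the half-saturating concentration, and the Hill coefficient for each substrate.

The customary design starts reactions with enzyme diluted in plain buffer, but with SpeG this can understate efficiency about a thousandfold and exaggerate cooperativity. Polyamine also occupies a site between subunits and may prime the protein. Curve fitting cannot undo the effects of handling.

Our primary analysis will therefore use enzyme kept continuously with the polyamine under test, at 4 mM in storage and 0.4 mM in a 40× working stock. We will dilute this stock twentyfold into twice each final concentration and pre-incubate until longer waits no longer change the rate. Reactions will begin when 50 µL receives 50 µL of 2 mM acetyl-CoA, with consumption held near 10%.

Blank-corrected rates will be fitted to v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where K is the half-saturating concentration and S is polyamine, including 10 µM carryover. We will compare a free Hill coefficient, n, with n = 1.

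The mechanism is unproven, and few homologs have been examined. We will therefore assay unprimed enzyme under otherwise identical conditions and report both fits with their orders of addition.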